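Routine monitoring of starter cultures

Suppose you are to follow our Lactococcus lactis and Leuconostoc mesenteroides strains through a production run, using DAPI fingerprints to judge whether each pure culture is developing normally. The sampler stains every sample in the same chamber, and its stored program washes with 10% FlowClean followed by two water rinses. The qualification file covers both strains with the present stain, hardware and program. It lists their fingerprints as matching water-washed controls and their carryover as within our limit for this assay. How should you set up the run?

1. Confirm that your run matches the qualification file. Wash strength can matter when cleaner and cells share a staining chamber. On an OC-300, 10% or undiluted FlowClean causes a small change in the DAPI pattern of live Kocuria rhizophila despite two rinses, and undiluted cleaner clears some species no better than water. That is why an unqualified setup starts at 1% and gets a check of both fingerprints and carryover. Our file already settles both questions for these strains under these conditions.

2. Prepare the usual 10% solution by adding 50 mL of FlowClean to 450 mL of ultrapure water. This is the strength that the file supports. A weaker solution would need its own qualification, and there is no distortion here for it to correct.

3. Load the stored program and leave both water rinses in place. The qualification applies to the whole cycle, so rinse volumes and contact times must stay the same too.

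4. Measure a water blank before the first culture. This gives the day's background and reveals dirty water or tubing before any sample is spent.

5. Stain and acquire with the established settings, washing after each measurement. Consistent handling lets you compare today's fingerprints with those of earlier production runs.

6. Include any routine control blanks. To express one as carryover, subtract the background from its cell concentration and divide by the concentration of the sample just before it. Comparing this with the assay limit helps to catch ordinary faults, such as an empty wash bottle.

7. Record the program and qualification reference with your data, so that anyone later changing the organism, stain, cleaner or sampler can see that a new check is due. For the present two strains, proceed with the 10% wash.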